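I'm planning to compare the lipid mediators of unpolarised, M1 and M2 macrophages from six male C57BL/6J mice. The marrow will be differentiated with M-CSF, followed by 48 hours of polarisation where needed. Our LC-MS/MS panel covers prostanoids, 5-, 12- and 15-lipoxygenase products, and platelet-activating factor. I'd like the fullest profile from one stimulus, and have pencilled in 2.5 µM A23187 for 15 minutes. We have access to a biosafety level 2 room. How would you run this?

I'd change the stimulus to 1% Staphylococcus aureus-conditioned medium for 3 hours. In your cell type, polarised or not, it gives substantially more cyclooxygenase and lipoxygenase product overall than the pulse you've pencilled in. One suspicion is that bacterial secretions keep the cells switched on, but I wouldn't bet against plain accumulation over 3 hours, or the ionophore dose being off. Neither treatment does much for platelet-activating factor in these mouse cells, although ionophore raises it in human blood-derived macrophages.

Labs have had mixed results with this ranking, so build a check into your first experiment. This is how I'd proceed.

1. In your containment room, culture strain 6850 in brain heart infusion broth for 18 hours, shaking at 37 °C. Pellet the bacteria at 3,400 × g for 10 minutes and filter the supernatant at 0.22 µm. Other recipes exist, but use a single batch for all six mice.
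2. Allocate cells from at least three of your males to 1% conditioned medium or 2.5 µM A23187, with a 15-minute and a 3-hour well for each.
3. Stimulate in 1.5 mL PBS containing 1 mM calcium chloride, using 15 µL of the medium per well. Alongside, run 1% uninoculated broth, ionophore solvent and blanks without cells.
4. Collect each supernatant into 3 mL ice-cold methanol spiked with deuterated standards, and assess the viability of the cells left behind.
5. Chill the samples at −20 °C for upwards of 2 hours, and centrifuge at 1,200 × g for 10 minutes at 4 °C. Combine the supernatant with 8 mL water at pH 3.5, extract on C18, and analyse.

Then subtract the blanks and find each stimulus's best yield of the mediators you care about. If ionophore draws level or comes out ahead with viable cells, take it forward. If it doesn't, compare your three macrophage states after 3 hours in conditioned medium.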